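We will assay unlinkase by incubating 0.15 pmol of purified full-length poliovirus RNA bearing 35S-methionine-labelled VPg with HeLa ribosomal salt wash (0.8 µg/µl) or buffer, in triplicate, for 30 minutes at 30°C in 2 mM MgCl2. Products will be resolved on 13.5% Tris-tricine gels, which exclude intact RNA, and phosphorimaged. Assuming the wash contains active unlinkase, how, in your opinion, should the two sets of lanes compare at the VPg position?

VPg attached to roughly 7,500 nucleotides cannot enter the resolving gel, so label reaches the VPg position only when freed from that RNA. Could nucleases in the wash mimic this? Extensive digestion could leave VPg on a nucleotide or two, running near the true product. However, with active unlinkase present, that would add signal in the same lanes, and the buffer lanes contain neither activity. It would matter for assigning every count to unlinkase, but it does not alter this comparison. All three wash lanes should show a clear band at the VPg position, while the buffer lanes should show little or nothing there, their label remaining at the top.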